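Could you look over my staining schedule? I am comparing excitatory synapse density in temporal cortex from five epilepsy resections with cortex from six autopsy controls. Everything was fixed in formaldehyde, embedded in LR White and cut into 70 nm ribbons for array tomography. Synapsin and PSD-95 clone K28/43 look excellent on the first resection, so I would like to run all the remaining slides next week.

An antibody clone can work beautifully in surgical cortex and fail almost completely in identically embedded autopsy cortex. K28/43 does, so your controls would appear nearly devoid of excitatory synapses.

Spend next week titrating its siblings K28/77, K28/74 and K28/37 on ribbons from several controls. Look for puncta that neighbor synapsin and recur in adjacent sections. Then stain all eleven cases with the best performer, including the resection you have finished. Equal detection in both tissue types is unproven, so repeat any group difference with another sibling and interpret it cautiously.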